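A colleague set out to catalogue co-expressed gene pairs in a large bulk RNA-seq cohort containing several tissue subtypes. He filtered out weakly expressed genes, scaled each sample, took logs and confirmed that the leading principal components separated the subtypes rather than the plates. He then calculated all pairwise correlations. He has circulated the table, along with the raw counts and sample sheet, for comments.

Hold the table until each gene has been checked for remaining dependence on library size. Scaling assumes that doubling the total doubles every count, yet many genes respond more steeply, less steeply or hardly at all. Two genes left drifting the same way look more correlated than they are, while opposite drifts can cancel a real association. His PCA cannot rule this out, nor would using a single plate.

The check matters most. Take L as the log sum of each sample's filtered raw counts, and find its Spearman correlation with every normalized gene. With n samples, chance puts only about one gene in twenty outside ±2/√n. Look for an excess at both ends. For pairs he intends to highlight, even abundant ones, plot each member against L and see whether the partial correlation, (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)], departs from the original. Negligible dependence means his scaling can stay.

If dependence is present, he should use RUV-III with pseudo-replicates.

1. Split the samples by subtype and plate. Wherever there are 12 or more, form a replicate set from two averages, one of the three deepest libraries and one of the three shallowest. Make similar sets across batches or purity extremes if those differences are unwanted.
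2. Pick negative controls that carry the unwanted variation and little biology. Housekeeping genes are reasonable first candidates.
3. On the log raw count scale, centre each set on its own mean. Stack the centred pseudo-samples as rows and take the first k right singular vectors as the rows of α.
4. Calculate W = Yc·αcᵀ(αc·αcᵀ)⁻¹, where Y holds sample-by-gene log counts, Yc is its centred control columns and αc is the matching columns of α.
5. Rebuild the table from Y − Wα, using the lowest k that clears the dependence and retains subtypes and established co-expression.

If homogeneous groups cannot be formed, regress each gene on L instead. It has not been shown to be worse, and he can compare both where groups exist. Both risk deleting biology tied to depth. Important pairs still need an independent platform and a separate look at cell composition.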